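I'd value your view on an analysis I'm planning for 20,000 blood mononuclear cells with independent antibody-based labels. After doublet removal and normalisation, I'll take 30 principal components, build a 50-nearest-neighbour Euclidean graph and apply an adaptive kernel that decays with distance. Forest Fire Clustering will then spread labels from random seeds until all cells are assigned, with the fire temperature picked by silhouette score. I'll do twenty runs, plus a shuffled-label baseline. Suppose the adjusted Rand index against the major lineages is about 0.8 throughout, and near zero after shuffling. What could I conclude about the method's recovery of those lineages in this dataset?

I first ask what the adjusted Rand index responds to. It measures whether pairs of cells grouped together by RNA also share an antibody label, corrected for chance. If the clusters held no lineage information, it would sit near zero. The shuffle confirms that floor, although the correction makes this largely expected. Because the labels are independent and the temperature is chosen by silhouette, I see no route for the answers to leak into the clustering. Sequencing depth or cell quality could shape clusters, but would have to track lineage very closely to produce 0.8.

Could the result hinge on keeping only 50 neighbours? That discards nearly all pairwise distances, but mostly long ones that the decaying kernel would give little weight anyway. Trouble would arise if the neighbourhood were so small that lineages fragmented, or so large that it exceeded their size and forced links between them. Fifty is ample for local connectivity and well below the hundreds to thousands of cells in each major lineage. I would expect moderate changes to matter little, and the agreement obtained at 50 would stand regardless.

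I also wonder what a high score could hide. Pair counting is dominated by abundant populations, so a small dendritic cell population could be absorbed into monocytes with little penalty, and some NK cells could mix with cytotoxic T cells. A table of clusters against labels would show this. It limits claims about each individual population, but wholesale confusion of the large lineages would not give 0.8.

I would conclude that Forest Fire Clustering, with this pipeline, recovers the major lineage structure of this dataset well, far above chance and with consistent accuracy across random starts. Recovery of rare subsets and superiority over other methods would be separate questions.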